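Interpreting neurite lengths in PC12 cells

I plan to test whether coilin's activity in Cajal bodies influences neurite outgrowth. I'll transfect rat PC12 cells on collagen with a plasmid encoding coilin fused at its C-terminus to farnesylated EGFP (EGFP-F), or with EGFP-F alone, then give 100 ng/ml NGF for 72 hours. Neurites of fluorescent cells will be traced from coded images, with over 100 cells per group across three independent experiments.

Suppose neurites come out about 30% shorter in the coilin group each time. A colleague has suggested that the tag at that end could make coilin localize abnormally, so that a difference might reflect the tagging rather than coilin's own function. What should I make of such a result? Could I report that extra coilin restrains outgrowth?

The interpretation depends on whether the added coilin reaches the place where it normally works. Coilin is a nuclear protein that exchanges between the nucleoplasm and Cajal bodies. Ordinary GFP fusions can reach those bodies, although tag position and expression level can alter their number and appearance. EGFP-F, however, carries the membrane-targeting sequence of H-Ras. In this fusion, its CAAX motif remains at the extreme C-terminus, where it can be farnesylated, with nearby palmitoylation strengthening the membrane attachment.

The construct therefore gives coilin a lipid anchor. This modification is efficient, so it should affect most of the fusion protein. Much of it is likely to sit on the plasma membrane and internal membranes, and coilin's nuclear localization signals may draw some to the nuclear envelope. Neither outcome amounts to supplying extra, freely exchanging coilin to Cajal bodies.

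That displacement could plausibly account for a 30% shortening. Coilin associates with itself and binds SMN and Sm proteins, so an anchored version could divert endogenous coilin or SMN, which supports neurite growth. It could also disturb the growth cone membrane directly. The phenotype might thus reflect a loss of normal function or an entirely artificial activity. EGFP-F alone controls for membrane-bound fluorescent protein, but not for the consequences of putting coilin on membranes.

The result would show only that a membrane-targeted coilin fusion reduces neurite length, and it should not be reported as extra coilin restraining outgrowth. The experiment should use untagged coilin with EGFP-F expressed separately, by cotransfection or from an IRES, which preserves the useful neurite outline. Staining for coilin and SMN should confirm that the extra protein is nuclear and that Cajal bodies remain intact. Shortening under those conditions would support the claim about extra coilin, while attributing it to Cajal bodies would need a further comparison, such as a mutant unable to assemble into them.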